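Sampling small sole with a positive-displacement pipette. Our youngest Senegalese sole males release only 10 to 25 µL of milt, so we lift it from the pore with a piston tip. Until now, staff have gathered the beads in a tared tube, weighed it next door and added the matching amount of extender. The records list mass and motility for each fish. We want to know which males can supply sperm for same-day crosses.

1. Aspirate 40 µL of modified Leibovitz extender before sampling, leaving room in the tip. Some urine inevitably accompanies sole milt, and it harms undiluted sperm during the trip to the balance.
2. Take each bead directly into that liquid and mix gently. Include watery beads, since they contain usable sperm.
3. Only then measure the total and deduct 40 µL to find the yield.
4. Make the extender up to four times the yield and chill, so males are comparable. Judge them by motility, because appearance is a poor guide.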